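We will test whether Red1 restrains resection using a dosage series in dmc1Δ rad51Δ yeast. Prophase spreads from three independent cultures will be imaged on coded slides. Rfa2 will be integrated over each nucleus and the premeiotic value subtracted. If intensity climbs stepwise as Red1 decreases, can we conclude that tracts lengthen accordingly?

Review: Everything above the blank is attributed to one process. Any contributor missing from that blank will be added to the estimate. ATP-binding assays read high in this way when the protein arrives already carrying nucleotide, probably from its host, which a protein-free control cannot reveal.

Here the extra contributor is RPA in large DAPI-poor clumps, which premeiotic cells may lack. Clumps also form in rad50S cells, which make breaks but never resect them, and their frequency rises as Red1 decreases. They could steepen the proposed trend or even produce one.

Whole-nucleus intensity would therefore not establish longer tracts. Please include rad50S at each dosage and report clumps separately from chromosomal foci and tracks. Base the conclusion on a hotspot Southern blot, expressing bands above the parental fragment as a fraction of lane signal, minus the time-zero value.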